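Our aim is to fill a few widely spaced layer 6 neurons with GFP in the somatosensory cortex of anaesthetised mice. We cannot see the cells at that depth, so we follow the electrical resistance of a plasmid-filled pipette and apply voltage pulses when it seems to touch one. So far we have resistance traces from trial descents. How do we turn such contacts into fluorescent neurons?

Fill the pipette with potassium gluconate internal solution. Resistance rises because a membrane obstructs the tip, which happens with any conducting fill. Expression, however, requires surviving permeabilisation, when pipette fluid can enter the cell. Good contacts therefore cannot vouch for saline or artificial cerebrospinal fluid, which may label nothing. Sodium damage is a plausible but untested explanation.

Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Stop at an 8–10% resistance rise, and evoke spikes from silent cells before electroporating. Evidence is limited, so inspect two brains first.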